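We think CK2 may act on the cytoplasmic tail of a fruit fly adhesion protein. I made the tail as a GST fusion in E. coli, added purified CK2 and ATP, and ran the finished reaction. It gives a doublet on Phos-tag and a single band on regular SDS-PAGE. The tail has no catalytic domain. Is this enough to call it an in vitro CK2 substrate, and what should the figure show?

The figure needs to show that the upper band grows when CK2 is present. Your doublet could predate the reaction, because the expression host can phosphorylate even a noncatalytic fragment. Evidence on how widely this occurs is sparse, but your own stock will settle it.

Run that stock on both gel types, before and after phosphatase treatment. If it has a Phos-tag-specific band that treatment diminishes, dephosphorylate the preparation with untagged alkaline phosphatase until the band levels off. Recapture the fusion on glutathione resin to remove the phosphatase, dialyze into CK2 buffer lacking phosphate and EDTA, and inspect it again. Skip this stripping if your candidate site depends on a neighboring priming phosphate.

Next, show a complete reaction quenched immediately, the finished reaction, and an incubation without CK2, all from one preparation. Test GST alone as well. Divide the upper band by the sum of both bands, and subtract the immediately quenched value from the final value. A reproducible increase that requires CK2, is absent with GST alone and reverses with phosphatase supports your claim.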